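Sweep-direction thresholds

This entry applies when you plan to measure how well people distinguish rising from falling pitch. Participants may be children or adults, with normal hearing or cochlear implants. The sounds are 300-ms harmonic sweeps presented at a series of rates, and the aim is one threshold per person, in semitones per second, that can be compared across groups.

1. Default to odd-one-out: a reference, then two sweeps, one reversed, with the participant choosing which differs. People labelling a lone shallow sweep go partly by its height, and implant users frequently report steep falls as "up". This format largely eliminates both problems.

2. Make all three sweeps span the same fundamental frequencies, with 300 ms of silence between them. Height then cannot single one out.

3. Choose a new base from 100–150 Hz for each trial. Never count on this to rescue single-sweep labelling, because people use height even when it tells them nothing.

4. Rove each sweep's level by ±3 dB to make loudness an unreliable cue. Save the levels, since an unusually loud or soft sweep may draw choices.

5. Use up/down labels only when the question requires naming direction. Match the ranges of rises and falls, and avoid criteria above d′ = 1.5, where these thresholds are less dependable.

6. Report the rate at d′ = 0.77, because the tasks agree there and steep-fall errors have little influence.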